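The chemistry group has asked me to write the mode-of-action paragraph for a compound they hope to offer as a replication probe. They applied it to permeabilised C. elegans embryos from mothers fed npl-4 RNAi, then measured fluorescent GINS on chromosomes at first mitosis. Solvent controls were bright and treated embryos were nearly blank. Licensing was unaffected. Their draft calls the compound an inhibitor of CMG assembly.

I can't write that yet, because blocking helicase activation can also leave mitotic chromosomes blank. I'll drop npl-4 RNAi, get the compound in before meiosis II ends, check that meiosis finishes, and film GINS and histone in the female pronucleus from that moment. Unwinding drives decondensation, so either block should keep the chromosomes compact for longer than in solvent controls. If GINS enters the nucleus normally but stays off them, assembly has failed. If it persists on them, with CDC-45, the paragraph should point to activation instead.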